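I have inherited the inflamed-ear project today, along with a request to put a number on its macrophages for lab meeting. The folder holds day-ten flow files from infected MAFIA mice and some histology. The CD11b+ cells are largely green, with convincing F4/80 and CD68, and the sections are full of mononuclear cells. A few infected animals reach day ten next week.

What else could look like this? Ly6G+ cells, probably unrelated to monocytes, can show all four features in inflamed skin and build up after monocytes arrive. My apparent confirmations, timing included, therefore cannot distinguish them.

I will stain next week's ears with 1A8 for Ly6G, plus Ly6C, and split the CD11b+ singlets before assessing anything else. The Ly6G− percentage gives my ceiling for monocytes/macrophages. If Ly6G+ cells are plentiful, I will request separate CX3CR1 reporter mice to check their likely origin. For now, my slide will say "CD11b+ myeloid cells."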